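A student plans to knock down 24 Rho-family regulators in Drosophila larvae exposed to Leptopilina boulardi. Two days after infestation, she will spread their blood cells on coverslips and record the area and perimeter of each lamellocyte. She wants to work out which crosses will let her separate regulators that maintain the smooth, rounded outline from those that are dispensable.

The natural first choice is atilla-Gal4, since Atilla marks lamellocytes. But consider where the measured shape comes from. Each cell contains protein inherited from its precursor plus whatever it has made since, and RNAi only reduces new production. A weak driver that starts during differentiation may leave enough protein to support a normal outline.

She therefore needs expression in both precursor and mature cell. Tep4-Gal4, usually regarded as a prohemocyte driver, provides both and is stronger in lamellocytes than atilla-Gal4. That ranking rests on reporter brightness, and the benefit of starting early has not been isolated. She should cross it to at least two hairpins per gene and, where antibodies exist, check that protein disappears from lamellocytes while adjacent plasmatocytes keep it.

Next, depletion has to register in the measurement. Circularity is 4π × area / perimeter², so it falls when cells become spiky. RNAi against frl, Rac2 or Cdc42 does this, providing positive controls to compare with luciferase RNAi. Losing WAVE or Arp2/3 leaves the lamellocyte outline intact, so neither can validate her assay.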